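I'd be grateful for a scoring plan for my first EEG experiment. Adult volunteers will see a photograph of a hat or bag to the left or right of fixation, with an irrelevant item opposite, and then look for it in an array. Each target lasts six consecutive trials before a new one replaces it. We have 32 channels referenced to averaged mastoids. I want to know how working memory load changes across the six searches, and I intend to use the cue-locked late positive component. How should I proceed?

Base your conclusion about load on performance and contralateral delay activity (CDA), and report the late window simply as a voltage. When adults search repeatedly for one photographed object, voltage 475–700 ms after the cue is generally negative and becomes less negative with repetition. The usual scoring of the late positive component would call that growing load or effort. Yet response times, errors and CDA, which indexes visual working memory storage, all fall over the same trials.

Here is the order I would work in.

1. Epoch around the cue and subtract a 200 ms pre-cue baseline. Make separate averages for presentations 1, 2, 3–4 and 5–6.

2. Plot Fz, Cz and Pz, and draw scalp maps for your cues. Note which side of zero the late waveform lies on and whether its distribution resembles the usual late positivity. A difference score alone would hide its sign.

3. Score the earlier windows separately, taking mean voltage at 200–250 ms at Cz for the N2 and at 350–450 ms for the N400. The N400 has its own repetition effect and is most negative the first time a photograph appears.

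4. Take mean voltage at Cz from 475 to 700 ms. Overlapping sources add together at the scalp, so this number cannot distinguish a shrinking negativity from a growing positivity.

5. Compute CDA at PO7/8 and P7/8 from 300 to 1000 ms, subtracting voltage on the same side as the target cue from voltage on the opposite side. A negative difference that moves toward zero indicates less storage.

6. Calculate response time and accuracy for the same four bins, and set them beside CDA. This comparison answers your question.

Expect quicker, more accurate searches and a shrinking CDA alongside the rise at Cz. Write that up as declining working memory load, with a separate sentence stating that late voltage became less negative.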